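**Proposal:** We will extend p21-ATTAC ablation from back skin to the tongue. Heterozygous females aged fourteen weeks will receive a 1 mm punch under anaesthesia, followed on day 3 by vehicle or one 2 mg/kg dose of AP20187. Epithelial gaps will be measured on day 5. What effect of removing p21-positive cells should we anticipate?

**Review:** Removal is presumed here, but tools often miss a subset, whose role then goes unrecognised. In developing cortex, small tracer injections skip the oldest neurons, and treating the labelling as exhaustive can invert the inferred birth order. You could similarly skip the earliest-acting or weakly expressing cells, see normal healing, and mistakenly declare them irrelevant.

In skin, this dose can impair closure in homozygotes without doing so in heterozygotes, probably reflecting caspase supply. Stored mRNA provides p21 from about 90 minutes, and treatment on day 3 can be ineffective. Laboratories don't all agree, and the tongue may differ, so please check. Pilot homozygotes dosed just before injury, count p21-stained cells by tissue layer at 24 hours, and measure gaps on days 1–3.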